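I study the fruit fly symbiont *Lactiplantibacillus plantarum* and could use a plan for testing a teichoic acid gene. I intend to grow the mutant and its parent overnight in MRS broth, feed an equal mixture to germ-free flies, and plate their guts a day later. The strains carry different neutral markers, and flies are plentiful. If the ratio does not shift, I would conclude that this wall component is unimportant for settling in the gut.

What catches my eye is that you have a cell wall mutant and every cell you feed will have stopped growing. With *Vibrio cholerae* in infant mice, an envelope mutant can colonize almost normally from an overnight inoculum while losing by about 50-fold from an exponential one. Whether that carries over to your symbiont is unsettled, so treat it as a possibility to rule out. Extra vials are cheap enough to include from the start.

Growing cells constantly remodel their envelope, and stationary cells generally withstand stress better. The masking might reflect either fact, but the following comparison does not depend on which.

1. Grow the two strains separately in MRS at your usual temperature. Prepare overnight cultures and fresh subcultures for the same feeding day.
2. Harvest the subcultures in early exponential growth. The *V. cholerae* target is an OD600 of about 0.2 to 0.3, so use the equivalent part of your own growth curve.
3. Adjust both preparations to your usual viable dose. Mix mutant and parent 1:1 within each phase, and plate each mixture to establish its starting ratio.
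4. Feed the mixtures promptly to separate sets of vials, using the same short feeding window, so that the bacteria are eaten in the state you prepared.
5. A day later, homogenize the guts, plate dilutions and count each strain by its marker.
6. Divide each recovered mutant-to-parent ratio by the starting ratio for that mixture. With vials as your replicates, calculate a geometric mean for each phase and compare the two sets by Mann-Whitney U test.

A clearly lower index from the subcultures means that overnight feeding conceals a defect, although the overnight value still describes flies fed stationary cells. Set up twice the vials you had planned, and call the gene unimportant in this assay only if the mutant keeps pace in both sets.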